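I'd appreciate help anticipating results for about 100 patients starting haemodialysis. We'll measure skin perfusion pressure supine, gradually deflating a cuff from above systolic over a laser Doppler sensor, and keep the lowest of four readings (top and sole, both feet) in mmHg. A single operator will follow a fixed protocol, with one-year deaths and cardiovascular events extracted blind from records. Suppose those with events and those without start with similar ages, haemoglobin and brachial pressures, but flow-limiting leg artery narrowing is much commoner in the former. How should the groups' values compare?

Let's start with what the cuff measures: the pressure at which skin blood flow returns. A flow-limiting narrowing drops pressure downstream, so with similar brachial pressures we expect lower foot values where narrowing is commoner. Keeping the lowest of four readings helps us catch one-sided or patchy disease.

Now suppose we found no difference despite a faultless protocol, and work backwards. Could calcified arteries have hidden it? They can badly inflate ankle pressures in kidney patients because the vessels resist compression. But here we are compressing the skin's small vessels, which medial calcification largely spares, so it is unlikely to erase the gap.

Could the patients' fluid state have done it? Oedema or readings taken after fluid removal can shift values, and a single operator wouldn't reveal that. To cancel the effect of significant narrowing, often tens of mmHg in an affected foot, the shift would have to be large and favour the event group. With a fixed protocol and similar brachial pressures, we have little reason to expect that. Taking a minimum also pulls values down a little, but it does so in both groups.

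So we should expect lower skin perfusion pressure in those who die or have cardiovascular events, with more of them below about 40 to 50 mmHg. As a rough estimate, the means might differ by 10 to 20 mmHg, depending on how much commoner and more severe the narrowing is. The distributions will overlap, because some events will occur in people with well-perfused feet.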